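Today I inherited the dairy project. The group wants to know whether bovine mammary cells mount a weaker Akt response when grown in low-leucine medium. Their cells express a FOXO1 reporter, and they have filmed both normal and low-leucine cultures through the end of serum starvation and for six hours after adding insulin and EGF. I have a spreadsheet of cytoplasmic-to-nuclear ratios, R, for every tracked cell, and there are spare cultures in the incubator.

My first decision is when R can be trusted to mean Akt. In MCF10A cells stimulated this way, that takes about an hour, probably because other kinases drive some early export. If I compare initial peaks, I might report an effect on those kinases as an effect on Akt. Subtracting baseline won't save me, since the extra export only begins with stimulation.

I can't assume that timing from one human line and one construct holds in cow cells, so the spare cultures will become controls. In each medium I need an unstimulated well and three stimulated wells, pretreated with vehicle, MK2206 and ipatasertib respectively. I'll titrate to the lowest doses that fully block Akt.

I should expect a bump in the drug wells, followed by suppression. That bump alone is no reason to discard the stocks or raise the doses.

For every frame, I'll take population median changes from baseline and compute f(t) = ΔR_inhibitor(t) / ΔR_vehicle(t). My window begins where f settles near zero for both compounds in both media. Until I know that time, I'll provisionally use 90-360 minutes, which leaves some margin beyond the first hour.

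Dividing cells need trimming about 75 minutes before their abrupt drop in R, because mitotic shape changes distort the ratio. Then each cell gets one score: its median in the common window minus its median over the 45 minutes before stimulation.

I'll believe those scores if drug-treated cells land around or below the unstimulated ones, and if inhibitor added on the plateau pulls R down. I also need to look for bunching at the top of the range. Saturation could hide a leucine effect for the first 4-8 hours, in which case I'll stimulate more gently or film longer.

If the group asks about the opening minutes, I'll blot for phospho-Akt or phospho-PRAS40.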